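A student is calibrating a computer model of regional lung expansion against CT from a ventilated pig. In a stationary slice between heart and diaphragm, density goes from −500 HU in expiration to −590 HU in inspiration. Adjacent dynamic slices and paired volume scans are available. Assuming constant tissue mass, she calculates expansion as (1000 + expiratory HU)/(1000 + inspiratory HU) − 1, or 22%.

**Why might 22% be too low?** Pig lung here grows denser towards the hila, by about 3 HU/mm. Inspiration moves denser tissue into view, hiding some of the fall.

**What should she calculate?** She should subtract g × d, where g is the cranial inspiratory density slope, excluding large vessels and bronchi, and d is registered caudal displacement. Assuming 3 HU/mm and 4 mm, −590 becomes −602 HU, giving about 26%.

**Can she rely on that?** Laboratories disagree and the correction is unvalidated, so she should measure both inputs and compare tracked with fixed-plane changes in her volumes.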